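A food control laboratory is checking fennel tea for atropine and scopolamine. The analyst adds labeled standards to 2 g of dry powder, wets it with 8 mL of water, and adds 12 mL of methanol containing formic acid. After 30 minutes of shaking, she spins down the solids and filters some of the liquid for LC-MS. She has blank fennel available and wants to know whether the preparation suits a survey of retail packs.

**Question 1. Under what conditions can wetting a tea reduce the signal from these alkaloids?**

It can do so when acetonitrile is salted out from water at a mildly acidic pH, as in citrate-buffered QuEChERS. Both bases are over 99% charged there and probably stay largely in the aqueous layer, which is thrown away. In that procedure, one starts with acetonitrile alone.

**Question 2. Does the fennel preparation offer that route of loss?**

It does not. Water and methanol form a single liquid here, and the analyst samples that liquid directly. The alkaloids are protonated, but there is no second layer to carry them off. Their charge helps them dissolve, and water helps the solvent enter the plant tissue.

**Question 3. How should she proceed?**

She should keep the water and validate in the ordinary way. Absolute recovery is the raw area from blank fennel spiked before extraction divided by that from extract spiked afterward. Comparing the latter with a matching solvent standard reveals any suppression. With acceptable recovery, precision and sensitivity, she can begin the survey.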